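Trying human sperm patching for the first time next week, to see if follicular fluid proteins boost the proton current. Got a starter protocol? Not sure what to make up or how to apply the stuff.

Use the Lishko and Kirichok whole-cell method, and expect to spend the first days learning to seal. Concentrations are in mM.

1. Make HS for swim-up and sealing: 135 NaCl, 5 KCl, 2 CaCl2, 1 MgSO4, 20 HEPES, 5 glucose, 10 lactate and 1 pyruvate, pH 7.4.

2. Fill polished 11 to 17 MΩ pipettes with 135 NMDG, 100 MES and 5 EGTA, pH 6.0. Record in 130 NMDG, 100 HEPES and 2 MgCl2, pH 7.4. Titrate both with methanesulfonic acid, adjusting to about 320 mOsm outside and 330 inside.

3. Settle sperm on coverslips and seal on the cytoplasmic droplet behind the head. Break in with light suction and 1 ms pulses of roughly 450 to 650 mV, then lift the cell.

4. Hold at -80 mV and step just above threshold for two seconds every 15 seconds, taking families to +80 mV in each condition.

5. Spin and filter the fluid, then exchange it into recording bath on a 10 kDa filter. Perfuse locally at 1, 10 and 50% of the original protein concentration, rechecking pH and washing between doses. Always seal first, because protein spoils sealing.

Compare against matched albumin, the fluid's main protein and an Hv1 activator. Repeat baseline and protein with 1 mM bath EGTA at matched pH. A boost that survives argues against simple zinc removal. Losing it is inconclusive, since chelators themselves favor opening and can mask an activator, though in sperm this tends to be only partial. Finish with 100 µM zinc, without protein or EGTA, to confirm the current.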